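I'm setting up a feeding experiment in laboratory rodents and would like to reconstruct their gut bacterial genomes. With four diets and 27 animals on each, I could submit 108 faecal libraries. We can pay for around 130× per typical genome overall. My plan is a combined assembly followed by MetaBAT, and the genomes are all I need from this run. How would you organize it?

A quick run on all 108 could leave you with mixed or fragmented bins that you would blame on the community. Each library would have only 1.2×, and MetaBAT's accuracy in simulated communities falls as a set number of reads is shared more widely.

I would begin with four animals per diet, giving 16 libraries near 8×. Assemble them together, then map them individually. Don't merge coverage to make it look deeper: in mouse gut, separate profiles give around a third more high-quality bins.

If you later need all the animals, use MetaGen's multinomial mixture on raw counts. It profits from a wider split, so long as species have different abundance patterns.

The picture varies with the lab, so make mock data with realistic variation between animals. Spread 130× over 5, 10, 20, 40 and 80 libraries, repeat for a few seeds, and judge both programs by precision, recall and adjusted Rand index. Submit the 16 unless another count clearly does better.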